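An experimenter is seldom the only supplier of a treatment. When the surroundings provide it too, the control group is already responding, and a deliberate dose may seem to do little.

Wheat lacking the zinc storage protein MTP1 shows how far this can go. Ordinary compost holds enough zinc to poison its flowers, so plants set no grain with or without a supplement. Zinc's importance emerges when seedlings are washed and grown in sand and perlite on a very low zinc feed.

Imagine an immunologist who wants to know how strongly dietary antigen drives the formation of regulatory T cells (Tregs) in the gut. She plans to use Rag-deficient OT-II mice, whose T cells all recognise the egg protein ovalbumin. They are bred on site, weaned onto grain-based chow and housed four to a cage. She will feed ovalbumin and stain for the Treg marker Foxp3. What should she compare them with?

An intestine, like compost, is full of things nobody chose to add. If any stimulates this receptor, unfed controls will read high, and antigen will seem less influential than it is.

There is a precedent in Rag-deficient DO11.10 mice, which carry another ovalbumin receptor. Without ever receiving the protein, they can surpass normal mice in the percentage of gut CD4+ cells expressing Foxp3, despite having no Tregs in the thymus and few in the spleen. Cross-reactive food or microbial antigen is the probable trigger. Results differ among laboratories, and for OT-II this is only a suspicion.

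She should therefore count Tregs in untreated gut, spleen and thymus, on both chow and purified casein diet begun before weaning. Helios, Neuropilin-1 and DNA demethylation cannot replace examining the thymus, since background cells can look thymic by all three. And whereas zinc can be rationed, an unidentified antigen may survive a change of menu, so every fed group needs an antigen-free control on its own diet.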